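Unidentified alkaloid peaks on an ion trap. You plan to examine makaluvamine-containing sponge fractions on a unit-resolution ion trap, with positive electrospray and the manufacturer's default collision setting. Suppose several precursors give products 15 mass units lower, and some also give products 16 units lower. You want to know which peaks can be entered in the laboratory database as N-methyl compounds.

Those gaps are insufficient for an entry. On a quadrupole time-of-flight instrument at 40 eV in positive electrospray, methyl-free makaluvamine I loses both •CH₃ and CH₄. Whether trap fragmentation does likewise is unsettled, but if so, your database would acquire false N-methyl compounds. Unit resolution also cannot tell •CH₃ from NH, or CH₄ from •NH₂.

Calibrate, then fragment makaluvamine I (m/z 188) and N-methylated makaluvamine A (m/z 202) with identical trap settings.

- If I gives 173 or 172, stop using these nominal losses to judge methylation.
- If only A loses 15, treat that as supporting evidence for makaluvamines at those settings, and confirm it separately.
- If neither does, the loss has no diagnostic value in your method.

To make an assignment, obtain the precursor formula on an accurate-mass instrument and match the full trap spectrum to a standard recorded the same way. Enter the peaks that pass both tests by name, and store the others without a methylation assignment.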